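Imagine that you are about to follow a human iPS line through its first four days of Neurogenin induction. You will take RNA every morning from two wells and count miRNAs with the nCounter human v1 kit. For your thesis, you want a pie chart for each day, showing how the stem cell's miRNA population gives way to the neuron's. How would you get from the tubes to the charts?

Each count comes from a probe hybridizing to a miRNA, and your pie is the sum of those counts. Whatever fails to register gets no slice, yet the circle still looks complete. In one iPS line, in just this setting, the kit misses miR-124 although qPCR detects it in the same RNA. We do not know why. qPCR estimates put it near four-fifths of the profiled miRNA in the neurons, which makes every other slice about five times too wide and gives first place to the wrong miRNA. You could validate all your biggest slices and never notice.

So begin with biology. First, write down the miRNAs you expect in stem cells and in neurons, and set aside RNA from every well.

Second, hold that list against the probe list and raw counts. Expected miRNAs that are absent or near background become your qPCR targets. This is the step that finds the gap.

Third, add at least two anchors, miRNAs well above background on both platforms. Here miR-302a and miR-96 serve. Run the qPCR with controls lacking reverse transcriptase, and accept a target found only by qPCR as present.

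Fourth, normalize counts to the positive controls, and compare fold changes with ΔΔCq, using 5S rRNA as the reference. Agreement supports your trends but not your slices, because constant bias cancels in a fold change.

Fifth, for each sample and anchor, multiply the anchor's counts by 2^(anchor Cq − target Cq). A target three cycles earlier gets eight times the counts. We are assuming near-doubling and comparable responses among assays and anchor probes.

Sixth, average the estimates, record their range, and redo totals, shares and ranks.

This is a workable method, with no proof that it is the most accurate, and it can err in either direction. Your charts are percentages, so run target and anchors against synthetic RNA standard curves, use the calibrated ratios, and check the ranking with each anchor alone. Then draw the missing slice, and label it on every chart as estimated from qPCR.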